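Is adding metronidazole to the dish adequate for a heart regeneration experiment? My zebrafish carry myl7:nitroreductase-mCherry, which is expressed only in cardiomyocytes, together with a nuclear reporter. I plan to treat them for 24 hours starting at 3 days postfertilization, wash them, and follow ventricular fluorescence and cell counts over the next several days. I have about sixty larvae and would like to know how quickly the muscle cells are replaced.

Yes, go ahead with the bath. Delivery route becomes a concern when the driver also puts nitroreductase in cells you need to keep. With gfap, for example, immersion hits central glia along with cardiac glia. Caudal vein injection can then deplete the heart without detectable retinal loss, despite whole-body dilution and the drug's access to nervous tissue, probably because the heart receives it first.

Your enzyme is confined to cardiomyocytes, so the promoter already provides the selectivity. Injection would add handling with no second population to protect.

Pilot fresh metronidazole at around 5 to 10 mM for conventional nitroreductase, and shield the dishes from light. Include transgenic siblings in vehicle, plus drug-treated siblings without the enzyme to reveal general toxicity. After 24 hours, rinse several times in clean medium.

Subtract background and express signal loss as 1 − treated mean / vehicle mean. Count nuclei too, since brightness can change without a change in cell number. Cell death may continue after washout, so measure recovery from the lowest count, against controls of the same age.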